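**Mung bean nuclease maps R-loops more faithfully than S1 at the same dose**

When mapping R-loops by strand-specific S9.6 immunoprecipitation and sequencing (ssDRIP-seq), you might expect S1 and mung bean nuclease to be interchangeable, since both digest single strands. They are not. At 5 U per 100 µl overnight at 37 °C, mung bean nuclease gives strongly strand-specific Arabidopsis maps that closely match restriction-based maps. S1, dsDNase and dsDNA Fragmentase give much less similar maps and weaker enrichment at known peaks.

On a synthetic half R-loop (10 ng, 20 U, ten minutes at 37 °C), mung bean nuclease removes the single strand and cuts the hybrid–duplex junction, releasing a relatively intact hybrid. The other three enzymes shift the boundaries. Why S1 does worse, and whether other doses would rescue it, isn't established.

Restriction digestion puts most peak edges at restriction sites. Mung bean digestion with sonication greatly reduces this bias and shortens most peaks. Junction cutting may explain the narrower genomic peaks, but that isn't proven, and sonication could be setting the edges.

**Procedure**

1. Digest purified genomic DNA with mung bean nuclease (TaKaRa) at 5 U per 100 µl overnight at 37 °C.
2. Purify with phenol-chloroform and sonicate to about 250 bp.
3. Immunoprecipitate with S9.6, including an RNase H-pretreated control, which should lose the signal.
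4. Prepare and sequence a single-stranded DNA library.

For scarce samples, digest for two hours, attach the first adapter before immunoprecipitation, and extend on the beads. Purified DNA equivalent to 10,000 zebrafish cells (37 ng) closely reproduces a full-input map. Expect to lose about a third of peaks at 1,000 cell equivalents, and most at 100 or fewer.

The overnight protocol works on Arabidopsis seedling DNA and the two-hour protocol on DNA from zebrafish muscle, sperm and early embryos, so start with these conditions in other species. Restriction digestion remains adequate if you have ample DNA and only need to identify loci.

Don't assume that genomic peak edges mark junctions to the nucleotide. Before claiming that precision, sequence a sonication-only sample from the same DNA, and consider only read-start pileups that depend on the nuclease.

When replacing restriction enzymes in this protocol, use mung bean nuclease, and do not substitute S1 at the same dose.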